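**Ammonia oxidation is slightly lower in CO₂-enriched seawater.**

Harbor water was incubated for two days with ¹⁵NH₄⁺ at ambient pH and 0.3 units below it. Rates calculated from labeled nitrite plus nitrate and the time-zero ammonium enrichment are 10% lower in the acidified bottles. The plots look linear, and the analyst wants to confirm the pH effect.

Most people add replicates, but every replicate shares the same possible bias. Faster regeneration of unlabeled ammonium in acidified bottles would dilute the tracer and mimic this decrease, with plots still looking straight.

Instead, rerun both treatments, measure ammonium's ¹⁵N fraction about four times from zero onward, and divide each ¹⁵N accumulation rate by that bottle's time-averaged fraction. Alternatively, measure oxidation independently through isotope dilution in parallel ¹⁵NO₂⁻ bottles. The decrease may vanish. Without either check, label the rates "apparent" and explain that unequal dilution could account for the difference.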